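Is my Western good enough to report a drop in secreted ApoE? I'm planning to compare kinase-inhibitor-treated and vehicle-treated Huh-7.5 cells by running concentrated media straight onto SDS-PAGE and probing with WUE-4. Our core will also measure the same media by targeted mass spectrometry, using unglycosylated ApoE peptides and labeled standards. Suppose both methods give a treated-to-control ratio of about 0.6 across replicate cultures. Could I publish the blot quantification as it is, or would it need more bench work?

Best answer: With that agreement, you could publish it as it is.

There is a situation in which this kind of blot needs more work. Sialic acid on ApoE from Huh-7.5 cells lowers the WUE-4 signal, even after denaturing electrophoresis. Treatment can change sialylation, so a vehicle control doesn't necessarily cancel the bias, and a compound that increased sialylation could appear to reduce secretion. If the blot were your only measurement, you would digest all the harvested samples with neuraminidase, next to buffer-only mocks, before interpreting intensity as amount.

What settles your case is the mass spectrometry of unglycosylated peptides from the same media. Those peptides carry no sialic acid, and their measurement doesn't rely on WUE-4 or on transfer to a membrane. If the weaker bands were just a detection effect, the peptide ratio would stay near 1 while the blot ratio fell. With both at about 0.6, a measure independent of sialylation confirms the decrease and its size.

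So proceed in the ordinary way.

1. Quantify an unsaturated exposure, subtracting background and including all the ApoE bands in each lane.
2. Apply your planned normalization, such as cell protein, identically to the blot and peptide data.
3. Calculate the treated-to-control ratio for each independent experiment, and give the mean and spread for each method.
4. Show a representative blot beside the peptide results, and list the peptides used.
5. State in the methods that both measurements came from the same media, so readers can see why one supports the other.

The agreement covers this inhibitor under these conditions, and a different treatment measured by blot alone would call for the digest. For the samples you describe, skip the extra bench work and report that the inhibitor lowers ApoE in the medium by about 40%.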